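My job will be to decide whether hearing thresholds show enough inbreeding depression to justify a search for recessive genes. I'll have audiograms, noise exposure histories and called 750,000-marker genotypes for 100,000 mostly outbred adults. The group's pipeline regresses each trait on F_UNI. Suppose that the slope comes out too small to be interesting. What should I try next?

I'd be judging a hidden cause through a surrogate. A small slope can then mean either a weak cause or a surrogate padded with random variation, and recruiting more people won't remove the padding.

The recessives I'm after are probably rare, whereas F_UNI in outbred people largely reflects luck at common SNPs. It could shrink a worthwhile effect enough for us to abandon the search.

So I'll reanalyse the same people with F_ROH, and had better specify it from the outset. I'll sum autosomal homozygous runs above 1.5 Mb from unpruned calls, divide the kilobases by 3,000,000, and include age, sex, noise exposure and ten principal components. Evidence across labs is inconsistent, so I'll check whether var(F_ROH)/var(F_UNI) accounts for any gap between the slopes, then base my recommendation on the F_ROH confidence interval.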